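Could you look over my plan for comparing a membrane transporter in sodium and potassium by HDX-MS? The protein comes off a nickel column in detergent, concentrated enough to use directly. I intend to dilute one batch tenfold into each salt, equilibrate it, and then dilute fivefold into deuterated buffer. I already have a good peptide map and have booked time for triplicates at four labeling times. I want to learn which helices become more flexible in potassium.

A quick subtraction could credit potassium with flexibility caused by imidazole. An eluate containing 250 mM would leave 25 mM during your equilibration and 5 mM during labeling. Sharing that amount between samples cancels nothing if only one state responds, and triplicates simply repeat the bias.

Dialyze or gel-filter the protein into each salt, holding detergent and lipids constant. This also clears eluate sodium from the potassium sample. Check ligand binding before labeling.

If you would rather keep using dilution, justify it first. Label exchanged protein in each ion, both with and without imidazole added back at the concentrations above and matched pH. For every peptide and time, subtract sodium uptake from potassium uptake. That difference with imidazole, minus the same difference without it, is your bias. Compare it with the combined replicate error of all four conditions, preferably over consecutive times.

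Evidence for this problem is limited to serotonin transporter in detergent, so your protein may prove indifferent. Assign to the ion swap only what remains without imidazole.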